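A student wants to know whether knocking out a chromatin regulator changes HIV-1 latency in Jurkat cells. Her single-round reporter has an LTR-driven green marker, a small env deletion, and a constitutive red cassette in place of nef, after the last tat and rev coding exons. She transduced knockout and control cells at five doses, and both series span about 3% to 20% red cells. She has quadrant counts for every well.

The usual approach counts red-only cells as latent, and its flaw is that a reporter can create such cells itself. To see how, let N cells carry the vector and turn red. Each also turns green with probability p, which depends on having enough Tat and, for a Gag-linked color, Rev. The expected double-positive count is D = Np, so the latent fraction is estimated by 1 − D/N.

A promoter cassette between the tat/rev coding exons can deplete both proteins and lower p artificially. The remedy is to move it downstream at the expense of Nef. Her cassette already sits there, so that cause is absent and the ordinary calculation stands.

Because p rises with inoculum, probably through extra proviruses supplying Tat, comparisons need matched total infection. Her series already overlap. She should plot 1 − D/N against percent red and compare knockout with control across that range.

Reports on placement are mixed, and she can check her own vector against its parent by tat/rev RT-qPCR. Nothing here calls for rebuilding it.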